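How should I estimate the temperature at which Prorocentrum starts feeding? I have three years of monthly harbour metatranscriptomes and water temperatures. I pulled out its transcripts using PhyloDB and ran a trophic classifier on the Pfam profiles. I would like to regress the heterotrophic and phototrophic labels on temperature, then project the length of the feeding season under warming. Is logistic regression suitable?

First check that the labels survive a change of database. Genes missing from a reference look unexpressed in your bin, which can create or erase an entire feeding season. Resampling reads cannot reveal that. Repeat the binning with EukProt, keeping settings and classifier identical, and compare calls month by month. Shared source transcriptomes make agreement less convincing. Then compare each bin's photosynthesis and carbon fixation expression with its digestive and other catabolic pathways. Fit the regression only if both databases and the pathways support the switch. Otherwise, report it as unresolved. Confirming feeding requires ingestion measurements.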